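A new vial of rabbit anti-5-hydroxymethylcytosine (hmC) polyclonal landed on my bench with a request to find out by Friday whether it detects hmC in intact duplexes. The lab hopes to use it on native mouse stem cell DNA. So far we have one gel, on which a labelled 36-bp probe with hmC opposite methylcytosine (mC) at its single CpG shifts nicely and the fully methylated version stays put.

I should run that same probe with plain C opposite the hmC, directly beside hmC/mC. Both contain one hmC, yet an antibody can shift hmC/mC clearly and leave hmC/C almost untouched, even at high concentration. Our negative lane only shows that mC is insufficient by itself. It could still be helping. That pattern rests on one polyclonal, so ours may differ.

I will complete the set with hmC/hmC, mC/mC and C/C, plus single-stranded hmC as a positive control. Annealing with excess unlabelled strand will keep stray labelled strands from faking a duplex shift. Reactions will contain 0.75 nM probe, a few micromolar nonspecific competitor duplex, and antibody at 1:100 or 1:200. After a night at 4°C, they go on a cold native gel. Then I will extend the titration and plot shifted/(shifted + free).

If hmC/C lags while mC/mC remains unbound, I will warn the lab that native pull-downs probably undercount it. For an overall hmC survey, we would denature first, include IgG, and give up the pairing information.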